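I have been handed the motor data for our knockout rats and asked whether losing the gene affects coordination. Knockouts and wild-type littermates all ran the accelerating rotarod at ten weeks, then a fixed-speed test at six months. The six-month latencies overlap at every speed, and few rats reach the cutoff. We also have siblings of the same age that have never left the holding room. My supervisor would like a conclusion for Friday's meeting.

Above all, I need to run those untested siblings on the fixed-speed protocol. Latency reflects learned skill as well as coordination, and a few accelerating sessions may have let clumsy knockouts catch up at every speed. Identical schedules are no protection, because one genotype can gain more from practice. Neither the months in between nor the lack of a ceiling rules this out.

I'll tabulate each rat's earlier trials and ages. If there are too few siblings, I'll give the experienced rats a rapidly reversing rod and repeat the fixed speeds that week, so that ageing cannot explain a new gap. I'll look at each trial and sex before pooling.

A deficit only in the siblings or on reversals would suggest compensation, although reversals are also harder. Normal performance there would support intact coordination. The evidence for masking is thin and comes from mice, so I won't presume our rats are impaired.

For Friday I'll write: "In rats with earlier accelerating-rod experience, fixed-speed latencies did not differ detectably; a deficit compensated by practice remains possible."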